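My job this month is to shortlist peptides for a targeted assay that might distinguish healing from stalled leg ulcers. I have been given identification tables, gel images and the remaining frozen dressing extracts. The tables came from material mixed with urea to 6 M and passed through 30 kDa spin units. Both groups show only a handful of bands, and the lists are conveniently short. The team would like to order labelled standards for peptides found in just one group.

The order depends on whether a missing peptide is really missing, and these tables cannot tell me. With only urea in the buffer, many peptides fail to reach the filtrate, so an apparent group marker could reflect uneven recovery. I need to settle extraction before buying standards.

I'll take three aliquots of one extract, each holding 280 µg of protein in 100 µL, and add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. One remains the control, while the others include a final 0.05% RapiGest or 0.1% trifluoroacetic acid. They will stand for 30 minutes at room temperature before a 30-minute spin at 10,000 g through rinsed 30 kDa filters. I'll pool each filtrate with a 100 µL buffer wash.

Extra silver-stained bands with an additive would expose the old preparation as limiting. I would then re-extract both groups in whichever buffer gives the most unique peptides by LC-MS/MS. Even matching gels can conceal substantially different identification lists, so candidates must hold up across repeated preparations and injections.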